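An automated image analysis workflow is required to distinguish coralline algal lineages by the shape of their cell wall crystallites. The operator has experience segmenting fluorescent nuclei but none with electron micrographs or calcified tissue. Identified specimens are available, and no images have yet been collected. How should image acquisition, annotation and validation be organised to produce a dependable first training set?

Begin with a manually scored pilot of about five sequence-verified specimens per lineage. If two people cannot separate the forms blind, refine the sampling and definitions before automating. Then aim for 15 to 20 specimens per lineage from several sites, with about ten fields each.

Rinse briefly, air-dry, fracture along the filaments and coat with 3 to 5 nm of iridium or platinum. Start on a field emission SEM with secondary electrons at 3 to 5 kV and a fixed 2 to 3 nm per pixel. Image the same tissue across lineages, starting with epithallial and meristem side walls, where clade characters are defined. In Lithophyllum, primary crystallites can look granular there and in the bulk tissue (perithallus), yet rhomboidal in the basal layer (hypothallus). This may not hold everywhere, so check hypothallus in every pilot lineage before choosing a tissue. Save unannotated TIFFs with locating overviews, and mix lineages within sessions so the model cannot learn the session.

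Unlike nuclei, crystallites overlap and have bright edges, so thresholding and watershed transfer poorly. In napari or QuPath, label patches by tissue, wall layer, viewing angle and crystal form, including an unscorable class. Have a coralline specialist independently label a fifth. Train a classifier on features from a pretrained network. If dimensions are needed, outline fully exposed crystals and fine-tune Cellpose instead.

Split the data by specimen, never by patch, and reserve a separate site or session for the final test. Report recall per lineage at specimen level. As a last check, train on blurred images, because continued success suggests that the model can exploit cues other than crystal shape.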